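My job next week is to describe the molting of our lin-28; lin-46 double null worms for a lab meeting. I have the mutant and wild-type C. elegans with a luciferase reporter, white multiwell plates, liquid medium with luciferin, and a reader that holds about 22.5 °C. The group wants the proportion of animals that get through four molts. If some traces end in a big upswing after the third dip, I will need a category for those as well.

I mustn't file those upswings under bursting by default. In this mutant in liquid, I should expect a rise to replace the fourth dip in about half the animals, accompanied by failure to shed the pharyngeal cuticle. It likely marks an attempted molt, which counting dips would miss. Bursting raises the signal too, so I need the worms as well as the traces.

First, I'll load synchronized first-stage larvae, one per well, with wild type on the same plate. I'll number the molts by their order in each trace, since mutant stages can run long. A rise in place of a dip gets marked as a suspected defective molt, while a rise after a completed fourth molt makes me consider bursting. Position won't settle either call.

Second, and most important, I'll stop the run after the rise and recover the animals, labeling each with its well. At this temperature, 52 hours after loading works, provided I start with larvae and not embryos. Worms from my agar stocks won't do, because the defect seems specific to liquid culture, though the evidence for that is slim.

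Third, I'll compare the animals that gave a rise with double mutants from that plate that dipped normally, or with wild type if there are none. Under differential interference contrast, I'll check every head for old cuticle attached at the mouth or a partly torn-out pharynx, and every vulva for rupture. Affected animals go on to accumulate late-stage embryos, so I won't enter the rise as a time of death.

Finally, I'll present completed and attempted molts in separate columns and state the culture conditions. Three dips, a rise and confirmed shedding failure will count as three completed molts and a defective fourth. I'm booking the microscope for hour 52.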